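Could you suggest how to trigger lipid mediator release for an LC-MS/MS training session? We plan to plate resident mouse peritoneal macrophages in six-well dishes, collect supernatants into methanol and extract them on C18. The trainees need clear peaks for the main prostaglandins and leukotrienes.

You will be relying on one stimulus to reveal what cells can make. That can mislead when a stimulus proven on one cell type is lent to a less responsive one, whose products stay near background.

Polarised mouse bone marrow-derived macrophages can be such a case. Brief exposure to calcium ionophore A23187 can yield much less than three hours with 1% sterile-filtered Staphylococcus aureus-conditioned medium, though labs disagree and users of those cells should check.

Your cells are peritoneal, however, and ionophore is well established in them, so nothing is being borrowed. Give 2.5 µM A23187 for 15 minutes at 37 °C in calcium-containing buffer, include the usual solvent control, and collect into ice-cold methanol with deuterated standards.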